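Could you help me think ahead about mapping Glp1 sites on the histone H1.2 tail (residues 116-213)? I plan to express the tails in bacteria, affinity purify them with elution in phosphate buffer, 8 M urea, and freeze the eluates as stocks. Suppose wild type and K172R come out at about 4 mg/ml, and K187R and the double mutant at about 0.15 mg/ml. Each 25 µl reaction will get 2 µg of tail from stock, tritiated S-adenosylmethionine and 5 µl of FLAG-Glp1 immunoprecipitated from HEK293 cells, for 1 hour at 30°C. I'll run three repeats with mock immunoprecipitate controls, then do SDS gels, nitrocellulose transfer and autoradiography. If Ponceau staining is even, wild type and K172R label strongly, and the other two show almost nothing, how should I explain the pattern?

The pattern looks like methylation at K187, but first consider what else enters each reaction with the tail. At 4 mg/ml, 2 µg takes 0.5 µl of stock, giving 0.16 M urea in 25 µl. At 0.15 mg/ml, it takes about 13.3 µl, giving about 4.3 M urea, along with roughly 27 times as much of the other elution buffer components.

Glp1 should tolerate 0.16 M urea, but 4.3 M is likely to unfold it or abolish most of its activity. The two substrates lacking K187 are thus exactly the two being tested under denaturing conditions, and they would show almost nothing even if they were perfectly good substrates. Even Ponceau staining confirms only equal loading and transfer. The mock immunoprecipitates show that labelling depends on the Glp1 pull-down, and three repeats from the same stocks will simply reproduce the urea difference.

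Dialyse or desalt all four tails into the same urea-free reaction buffer, concentrate the dilute ones if necessary, and measure their concentrations again. These disordered, lysine-rich tails should remain soluble. Then add equal amounts in equal volumes. For a quick check with the present stocks, run wild type with enough elution buffer added to make 13.3 µl in total. If its labelling disappears, the buffer alone is sufficient to produce the blank lanes. If K187R and the double mutant still fail to label in matched, urea-free conditions while the other two label well, you can identify K187 as the main site.

As planned, the experiment shows that Glp1 immunoprecipitate methylates the tail and that K172 is not required. The two blank lanes are expected from urea carryover alone, so they cannot tell you whether K187 is the target.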